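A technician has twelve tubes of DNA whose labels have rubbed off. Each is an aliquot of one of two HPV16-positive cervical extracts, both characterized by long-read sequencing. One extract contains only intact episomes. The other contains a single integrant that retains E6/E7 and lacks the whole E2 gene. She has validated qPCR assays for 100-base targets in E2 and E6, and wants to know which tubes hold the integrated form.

**1. The integrant is already known to lack all of E2. Why does that settle the choice of assay?**

The deletion necessarily removes her E2 target. Short assays mislead when a disruption could lie outside the amplicon, as in uncharacterized patient samples, which call for 1–2 kb tiles across E1 through L1. Here the only integrant in question is one her assay can see, so the ordinary E2/E6 ratio is sufficient.

**2. How should she identify the tubes?**

She should run both assays in replicate on every tube, with standard curves and a no-template control, and divide E2 copies by E6 copies. A value near one identifies the episomal extract. A value near zero, with clear E6 amplification, identifies the integrated extract.

**3. Would an intermediate value be a reason to examine more of the viral genome?**

No, because neither source should give one. It would suggest cross-contamination or a measurement error, so she should check the controls and repeat that tube. Additional regions would only confirm structures that sequencing has already established.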